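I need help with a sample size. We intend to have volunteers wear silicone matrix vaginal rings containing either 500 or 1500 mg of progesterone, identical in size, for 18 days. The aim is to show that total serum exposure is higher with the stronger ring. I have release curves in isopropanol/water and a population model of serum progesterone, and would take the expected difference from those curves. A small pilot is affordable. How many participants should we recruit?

Hold off on recruitment, because that expected difference is too large. Between 375 and 1500 mg, these rings release nearly the same amount over 18 days of wear, although solvent release roughly triples. Your study would be badly underpowered.

Use the pilot to have a few rings of each strength worn for the full period. Assay them and subtract the remaining progesterone from the loading.

Next, fit each solvent curve as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Divide both rates by (1 + γ), choosing γ separately for each strength to match its mean worn release. Run those curves through your serum model to get the expected difference.

*"Can we count on that giving the right exposure?"*

Not with certainty. It is workable for these rings, but peaks can be off by roughly 15–20%, so compare it with pilot blood samples. Size the study on the calibrated difference, and drop the superiority aim if that difference is too small to matter.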